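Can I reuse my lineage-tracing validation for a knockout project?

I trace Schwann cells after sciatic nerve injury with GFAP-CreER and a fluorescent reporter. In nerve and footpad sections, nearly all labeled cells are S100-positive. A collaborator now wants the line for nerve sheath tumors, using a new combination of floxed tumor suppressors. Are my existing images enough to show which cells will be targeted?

Add CD31 first, because S100 cannot identify endothelium. GFAP-CreER can recombine in rare skin endothelial cells that are easily mistaken for Schwann cells beside vessels. They yield no vascular lesions after Pten/Trp53 deletion, yet can give almost every mouse angiosarcoma when Ptpn12 goes too. Neither rarity nor an uneventful earlier cross makes them safe. The evidence comes from one line, so check yours. Find CD31-positive vessels, especially in skin, then inspect them for reporter by confocal microscopy. Excluding 0.1% labeling takes about 3,000 endothelial cells per site, across mice, with none positive.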